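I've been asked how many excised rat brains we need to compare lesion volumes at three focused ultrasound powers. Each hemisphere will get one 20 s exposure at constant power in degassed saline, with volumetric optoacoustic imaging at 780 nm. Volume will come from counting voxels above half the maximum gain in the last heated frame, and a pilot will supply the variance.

Any sample size I calculate inherits an assumption: more damage means more signal. Yet the light producing that signal must cross the material being damaged. When a treatment obstructs its own probe, the most affected region can read lower than its neighbours.

Here heat raises the signal, while coagulation increases scattering and probably keeps light out of the core. My count could then omit dead centres and include warm margins. Extra brains would only make that wrong comparison more precise.

In mouse brain at this wavelength, the focal signal can turn downward well before switch-off. Results differ between labs, so for our rats this is a suspicion the pilot must test. I'll save every frame, express each voxel as fractional change from a 10 s baseline, and average in ellipsoidal shells 0.25–0.5 mm thick around the focus. Fitting a saturating exponential to the sonication frames, I'll flag shells whose clear rise is interrupted, starting with R² below 0.95. Once I've calibrated that against histology, I'll calculate replicates from the shell volumes, treating each as a range.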